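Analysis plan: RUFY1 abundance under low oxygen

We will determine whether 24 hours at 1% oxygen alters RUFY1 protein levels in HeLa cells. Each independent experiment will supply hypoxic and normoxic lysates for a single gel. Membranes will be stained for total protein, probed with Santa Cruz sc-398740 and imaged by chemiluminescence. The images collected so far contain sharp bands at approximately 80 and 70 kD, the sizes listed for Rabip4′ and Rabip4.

Conventional analysis would sum both bands as total RUFY1, but this antibody's 70 kD band in HeLa is insensitive to RUFY1 knockdown and must be considered non-specific. If it is constant and forms a fraction f of the control sum, the observed fold change becomes (1 − f) × true fold change + f, understating effects in either direction.

The outcome will therefore be long-isoform RUFY1, measured at 80 kD. Neither measurement nor background regions will touch the lower band, and poorly resolved samples will be rerun for longer. With bands displayed as bright, signal will equal area × (band mean − background mean). Each value will be divided by its lane's total protein signal and then by the mean normoxic ratio on that blot.

Because the band assignment has little independent confirmation, we will include a knockdown against all isoforms and measure it with identical regions. Unless the value falls steeply, we will review depletion and region placement before proceeding. We will draw no conclusion about the short isoform, a little of which could underlie the excluded band.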